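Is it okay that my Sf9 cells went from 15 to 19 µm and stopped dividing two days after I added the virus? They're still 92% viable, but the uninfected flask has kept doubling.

Yes, that's just what a good baculovirus infection looks like. Infected Sf9 cells stop dividing and swell by a few micrometres, and 92% viability is normal at two days. The doubling control shows that your cells and medium are fine.

Keep going and check daily. For a virus stock, collect the supernatant when viability falls to around 70 to 80%, usually on day three or four, and store it clarified and dark at 4°C. For intracellular protein, harvest at about 48 to 72 hours, preferably while viability is still above 80%. Note the virus volume and starting cell density so you can repeat this infection.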